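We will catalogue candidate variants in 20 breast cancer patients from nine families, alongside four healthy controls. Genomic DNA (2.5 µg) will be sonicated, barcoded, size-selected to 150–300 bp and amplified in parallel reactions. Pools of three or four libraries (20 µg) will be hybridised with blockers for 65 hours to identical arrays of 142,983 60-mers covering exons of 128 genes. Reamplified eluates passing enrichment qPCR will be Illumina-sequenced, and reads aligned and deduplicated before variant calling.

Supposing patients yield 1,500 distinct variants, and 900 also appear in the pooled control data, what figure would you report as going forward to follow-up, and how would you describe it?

The subtraction gives 600, but what does absence from the controls mean? The sequencer reports captured fragments, so a variant could be missing because its exon was poorly captured. However, capture efficiency depends mainly on probe sequence and GC content, and these samples share an array design and protocol. Weak regions should largely coincide. I'd expect coverage differences to move a small minority of calls, not hundreds, and checking control depth at each site will identify them.

What would I see if these genes had nothing to do with cancer? Four controls supply only eight chromosomes, so an allele at 10% frequency is absent from all of them about 43% of the time. Twenty patients from nine families will carry many harmless variants that these controls lack. Several hundred survivors are therefore unsurprising without any disease association. That limits the interpretation, but it doesn't undermine a catalogue.

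I'd report 600 variants, 40% of the total, as going forward, described as "candidate variants detected in patients and not observed in four healthy controls". They are not yet validated, shown to be rare or linked to cancer. I'd flag sites with thin control coverage, then prioritise by population frequency, predicted consequence and family segregation before independent confirmation.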